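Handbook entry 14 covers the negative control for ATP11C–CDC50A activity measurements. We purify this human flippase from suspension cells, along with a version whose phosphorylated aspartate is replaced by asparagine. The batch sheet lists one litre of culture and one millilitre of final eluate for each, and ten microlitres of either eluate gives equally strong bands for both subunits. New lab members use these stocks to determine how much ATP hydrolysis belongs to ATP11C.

The phosphate measured in this assay comes from the cycling flippase plus any ATPases purified with it. An inactive mutant distinguishes these sources, provided the preparations are otherwise alike. That condition fails when an aspartate substitution depresses expression of both subunits, as D560N does in yeast Drs2p–Cdc50p, where the dephosphorylation mutant E342Q is preferable. Here, equal cultures have supplied equal amounts of complex, so use the aspartate mutant as it is.

1. Dispense equal volumes of the two eluates. This matches both the amount of flippase and the share of the original culture.
2. Assay each with and without phosphatidylserine, because the lipid-dependent difference is your measure of flippase activity.
3. Include wells without protein and stay within the linear time range, so that free phosphate and substrate depletion do not distort the rates.
4. Check that backgrounds are similar and that only wild type responds to the lipid. This pattern assigns the response to ATP11C.
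5. Grow the usual litre when restocking, since there is no deficit to make up.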